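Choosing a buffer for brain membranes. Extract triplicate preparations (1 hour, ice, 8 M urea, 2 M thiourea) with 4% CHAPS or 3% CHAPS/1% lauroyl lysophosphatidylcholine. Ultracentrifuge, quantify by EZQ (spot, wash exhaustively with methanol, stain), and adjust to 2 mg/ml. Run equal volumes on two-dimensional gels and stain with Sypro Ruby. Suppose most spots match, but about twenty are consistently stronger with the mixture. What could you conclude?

My first thought is whether the gels really receive equal protein, because the two extracts carry different detergents into the EZQ assay. The stain could respond to residual lysophosphatidylcholine, or the detergent could alter how much protein stays on the paper. If the mixture read falsely low, I would overload its gels and might credit it with better extraction. But the protein is fixed to the paper and washed exhaustively with methanol, which removes urea, thiourea and both detergents before staining, so I expect little bias. More decisively, a loading error would raise essentially every spot by the same factor. Sypro Ruby is linear over a wide range, so saturation is unlikely to hide such a rise. With most spots matching, loading can't reasonably explain twenty that stand out.

Next I wonder whether a stronger spot must mean that more protein left the membrane. The detergents also accompany the sample into isoelectric focusing, where they could reduce aggregation and help hydrophobic proteins enter the strip. That could plausibly account for some of the gain. It limits what I can say about which step improved, but hardly affects the choice of buffer, since either route delivers more of those proteins to the gel.

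I would conclude that 3% CHAPS with 1% lauroyl lysophosphatidylcholine selectively improves recovery of the proteins in those twenty or so spots, most likely through better solubilisation, while preserving the rest of the pattern. Because I equalised the protein concentrations, this shows relative enrichment, and I would look at the EZQ readings and volumes before adjustment to compare total yield. I would need to identify the spots before calling them twenty distinct proteins or integral membrane proteins. For two-dimensional gels of these brain membranes, I would choose the mixture.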